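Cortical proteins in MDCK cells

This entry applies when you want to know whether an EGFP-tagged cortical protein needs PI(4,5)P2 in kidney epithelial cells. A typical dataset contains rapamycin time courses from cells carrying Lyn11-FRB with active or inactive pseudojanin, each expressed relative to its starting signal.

1. Image expression-matched cells with and without Lyn11-FRB before treatment. The anchor may itself displace protein, which inactive controls share and normalization conceals.
2. Compare unnormalized 100 × M/(M + C), using mean membrane and cytosolic intensities. Values approaching free EGFP leave little to release. Evidence for interference is limited, so check each protein.
3. Retest negatives using constitutive 5-phosphatase IV for about 14 hours, because it needs no anchor. Include inactive-enzyme and protein-only controls, and confirm depletion separately. Loss specific to active enzyme supports dependence, possibly indirect.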